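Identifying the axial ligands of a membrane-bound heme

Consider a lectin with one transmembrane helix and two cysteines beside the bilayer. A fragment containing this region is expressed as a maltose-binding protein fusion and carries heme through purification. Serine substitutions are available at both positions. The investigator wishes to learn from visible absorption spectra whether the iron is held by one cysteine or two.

A spectrum describes a protein in its purification medium. Because detergent may break an iron–thiolate bond without freeing the heme, a single preparation can understate the number of cysteine ligands. Ligands should therefore be assigned only after two detergents have been compared.

Fresh Triton X-100 is a reasonable first choice, at 1% for extraction and 0.1% thereafter. Its ultraviolet absorbance requires a separate protein assay but does not obscure the Soret band. A second portion of the same membranes is extracted in 2% dodecyl maltoside and purified in 0.2%. Each sample is read against its own buffer.

Maxima near 370 and 450 nm suggest two thiolates, whereas a solitary maximum at 370–385 nm suggests one thiolate or free hemin. Where the samples differ, both are reported, and mutants are examined in the detergent that maintains six-coordination. Gel filtration tests heme association, and electron paramagnetic resonance confirms thiolate binding.

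Support for this effect is limited, and no detergent suits every protein. Coordination in the native bilayer requires separate evidence.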